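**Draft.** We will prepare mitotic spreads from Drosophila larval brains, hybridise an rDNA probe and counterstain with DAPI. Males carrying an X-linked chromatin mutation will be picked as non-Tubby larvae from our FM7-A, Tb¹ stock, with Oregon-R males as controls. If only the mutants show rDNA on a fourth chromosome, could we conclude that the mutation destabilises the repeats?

**Comments.** Only one group descends from the maintenance stock, so anything peculiar to that stock will masquerade as a mutant phenotype. Mouse immunologists face this pattern when differently labelled normal strains yield unequal CD8 T cell numbers in competition, for unknown reasons.

Here, inherited rDNA would be mistaken for newly moved rDNA. FM7-A is an X;4 translocation carrying its rDNA and essential X tip on an unmarked fourth. Balancer fathers require it, and transmit it to non-Tubby offspring too.

1. Rebalance over fluorescent FM7c first, since FM7-A males die if made homozygous for another fourth.
2. Make a recessive fourth-chromosome marker homozygous to remove the translocated piece.
3. Compare mutants with controls carrying those same fourths.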